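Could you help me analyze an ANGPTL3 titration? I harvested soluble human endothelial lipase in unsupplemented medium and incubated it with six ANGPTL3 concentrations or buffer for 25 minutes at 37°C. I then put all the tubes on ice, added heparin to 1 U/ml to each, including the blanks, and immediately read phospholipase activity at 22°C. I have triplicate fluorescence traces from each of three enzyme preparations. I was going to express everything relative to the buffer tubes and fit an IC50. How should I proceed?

A hasty analysis might spot the heparin, blame it for part of the lost activity and apply a correction that understates ANGPTL3's effect.

The concern is real when soluble endothelial lipase sits with heparin at 37°C. Limited evidence indicates that 1 U/ml then shortens its half-life by something like 40% while also preventing ANGPTL3 inhibition. Your heparin, however, went in after the tubes were chilled, so none was present during the warm incubation. It cannot reverse inhibition that has already happened, and any direct effect on the readout is shared by your controls. Your planned analysis is right.

1. Plot each trace and choose an early window in which fluorescence rises linearly. Fit the slope over that window.
2. Subtract the blank slope to obtain activity. Flag wells that cannot be distinguished from background, since their exact values mean little.
3. Average the triplicates for each concentration within each enzyme preparation.
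4. Calculate inhibition as 1 − (activity with ANGPTL3 / activity with buffer), using the buffer tubes from the same preparation. They spent the same 25 minutes at 37°C, so they already account for ordinary spontaneous decay.
5. Plot inhibition against the logarithm of ANGPTL3 concentration and fit a sigmoidal curve for each preparation. Use the concentrations present during incubation, before dilution into substrate.
6. Check that your six concentrations bracket the midpoint and approach a plateau. If they do not, extend the range before quoting an IC50.
7. Report the geometric mean of the three IC50 values and their spread. The preparations are your independent replicates, whereas the triplicates mainly reflect pipetting and reading error.

State the incubation time and temperature with the result, because apparent potency depends on both, and mention when the heparin was added. You need no additional decay curves or correction factor.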